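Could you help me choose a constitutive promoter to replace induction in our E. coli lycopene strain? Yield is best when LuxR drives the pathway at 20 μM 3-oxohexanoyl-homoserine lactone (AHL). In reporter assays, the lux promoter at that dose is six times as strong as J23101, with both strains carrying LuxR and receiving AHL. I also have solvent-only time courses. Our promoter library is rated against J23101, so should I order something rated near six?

Recalculate the target before ordering. LuxR with AHL can repress J23101, so your six may be inflated, perhaps four- or fivefold at that dose. From background-subtracted fluorescence and density, average S = (dF/dt)/OD over exponential growth. Divide the induced lux promoter's S by that of the solvent-only J23101 culture, and choose library promoters around this value. Evidence on the effect's size is thin, so rely on your own readings. Use the AHL-treated reference only to see how much it fell, as 1 − S(with AHL)/S(without AHL).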